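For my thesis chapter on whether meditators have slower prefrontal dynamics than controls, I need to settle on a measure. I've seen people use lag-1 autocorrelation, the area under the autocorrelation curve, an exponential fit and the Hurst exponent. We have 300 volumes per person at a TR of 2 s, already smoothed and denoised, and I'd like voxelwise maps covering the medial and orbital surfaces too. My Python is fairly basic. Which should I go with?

Go with lag-1 autocorrelation. With 300 volumes at a TR of 2 s, only the first few lags carry much information, so it's usually the most stable choice voxelwise. It's also easy: load the data with nilearn's NiftiMasker, compute np.corrcoef(x[:-1], x[1:])[0, 1] for each voxel, and use inverse_transform to make the map. Higher values mean slower fluctuations.

Area under the curve, summed to the first zero crossing, makes a good secondary check and can be expressed in seconds. Exponential fits are better with faster sampling, and the Hurst exponent with longer recordings and a hypothesis about scale-free dynamics.

First check what your denoising did. A low-pass filter near 0.1 Hz would dominate the autocorrelation, so if one was used, redo it with high-pass only. Smoothing is acceptable if identical for everyone.

Keep only voxels well covered in both groups. In smoothed data, orbital and ventromedial dropout can make voxels look artificially slow, possibly through movement and breathing artifacts. This doesn't hold everywhere, so plot autocorrelation against temporal SNR (mean before denoising divided by standard deviation) across those voxels. If they're related, regress it out of each person's map, keeping the intercept, and report both versions. Replicate in independent scans if possible.

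Make the mean in a predefined prefrontal region your primary test, then run a permutation test on the maps, with age and mean framewise displacement as covariates in both. Check that any difference survives adding regional temporal SNR. Meditators may move less and breathe more slowly, so compare respiration if you recorded it, and include a sensory control region to see whether any difference is specifically prefrontal.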